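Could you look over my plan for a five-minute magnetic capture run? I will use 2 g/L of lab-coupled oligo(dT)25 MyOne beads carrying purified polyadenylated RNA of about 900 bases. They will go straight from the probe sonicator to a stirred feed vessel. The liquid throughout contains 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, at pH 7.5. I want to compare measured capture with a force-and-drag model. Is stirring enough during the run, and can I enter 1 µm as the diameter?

Yes to both. The nominal diameter becomes misleading when loaded beads like yours are put in deionized water, where they clump within minutes and become easier to capture. It also fails when refrigerated or frozen stock is merely stirred and the clumps from storage survive.

Your beads will be freshly dispersed, and the liquid you describe is the high-salt SDS lysis/binding buffer in which they stay single. With this bead type and RNA, stirring maintains that state through short runs at up to about 4 g/L. Five minutes at 2 g/L fits comfortably, so you need no further dispersal or size tracking during the run.

Start the stirrer as you transfer the suspension, prime the separator with the same liquid and set your flow. Sample the inlet and outlet once flow is steady. Calculate the captured fraction as one minus the ratio of outlet to inlet bead concentration. Then enter 1 µm in your model, along with the liquid's viscosity, and make the comparison as you intended.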